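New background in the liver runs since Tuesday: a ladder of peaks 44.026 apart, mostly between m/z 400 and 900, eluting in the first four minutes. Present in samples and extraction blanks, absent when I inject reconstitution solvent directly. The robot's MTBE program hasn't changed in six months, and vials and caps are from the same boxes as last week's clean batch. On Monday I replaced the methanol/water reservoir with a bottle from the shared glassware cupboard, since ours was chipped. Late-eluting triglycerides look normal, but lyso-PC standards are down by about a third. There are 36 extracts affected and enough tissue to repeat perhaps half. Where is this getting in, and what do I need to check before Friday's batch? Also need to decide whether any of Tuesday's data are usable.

The replacement bottle is almost certainly the source. A 44.026 ladder indicates PEG or a related ethoxylated detergent, which fits residue from shared washing. Your clean solvent injection largely clears the LC-MS, and early elution explains why lyso-PCs are suppressed while triglycerides look normal.

To confirm it, compare the reservoir contents with fresh methanol/water made in known clean glass, drying and reconstituting the volumes used in an extraction. If both show the ladder, test the methanol and water stocks separately, especially if either was opened on Monday. If neither does, compare a manual blank with a robot blank to separate the MTBE and consumables from the syringe and wash station.

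Before Friday, switch to a new, solvent-rinsed bottle and keep it out of the communal wash. Replace the inlet filter, refresh the wash solvents, and flush the lines and syringe with water, methanol and isopropanol, since PEG will linger downstream. By Thursday, run three full robot blanks and a spiked extraction. Go ahead if the ladder is back to last week's background and lyso-PC areas are in their usual range. Otherwise, replace the tubing, and extract by hand with clean solvents or postpone.

Tuesday's triglycerides and other late lipids should be usable wherever their internal standards and QCs match the clean batch and the blanks show no interference. Treat everything in the first four minutes as suspect. A lyso-PC may be rescued by a closely coeluting labeled standard if QC ratios agree with last week's, but don't apply a blanket correction, because suppression varies across the ladder. Weak early features that disappeared should count as missing, not zero.

Keep all 36 extracts, and hold the tissue until the blanks pass. If lysolipids matter, first try a threefold dilution of one extract, which may relieve the suppression. Failing that, repeat about 18 samples balanced across groups, and use the paired results to judge whether the remaining early data can be trusted.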